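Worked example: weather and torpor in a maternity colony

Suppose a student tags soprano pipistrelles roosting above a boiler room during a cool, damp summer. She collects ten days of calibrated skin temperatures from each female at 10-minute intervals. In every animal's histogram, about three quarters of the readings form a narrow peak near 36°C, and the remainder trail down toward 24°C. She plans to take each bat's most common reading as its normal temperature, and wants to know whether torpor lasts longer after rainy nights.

The mode describes whichever state an animal occupies most consistently. In bats that remain cold for days, it can fall within torpor, and a threshold derived from it then misses much of the time spent torpid. The student's histograms settle this concern. Every female has her dominant peak near 36°C, so the mode represents a warm bat and the plan is sound.

She subtracts a margin of 3°C from each individual's mode, obtaining thresholds near 33°C. Any sequence of at least two readings below the threshold is a torpor bout. She adds the bout minutes between the bat's final return and its next emergence, using midnight to midnight if it stays in overnight, and omits days lacking more than an hour of data. She can then compare days following wet and dry nights, allowing for repeated observations of each bat.

The margin does not mark a proven physiological boundary. She should therefore try slightly wider and narrower margins, and present daily minimum temperatures as a measure that is independent of the threshold.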